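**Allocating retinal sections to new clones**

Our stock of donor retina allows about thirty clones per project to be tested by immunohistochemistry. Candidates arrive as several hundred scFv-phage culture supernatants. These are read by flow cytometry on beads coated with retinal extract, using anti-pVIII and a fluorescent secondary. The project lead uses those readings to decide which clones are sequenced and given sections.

Supernatant titres vary, and nonspecifically stuck phage stain too, so washing before staining can waste sections on prolific nonbinders.

1. Add anti-pVIII (1 µg/mL) directly to the bead and phage mixture, washing only after an hour's shaking. Free phage probably capture surplus antibody, levelling the background.
2. Before adopting this order, compare it with washing first, using scFv-free phage at 10^8 to 10^10/mL and a known binder, because evidence is limited. Keep the flatter background.
3. Allocate sections among clones reaching twice the control average, since this only identifies candidates.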